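A poor nanopore sequencing library looks like a case of too little DNA. Yet adding more extract can make it worse, because certain elution buffers reportedly inhibit the library reaction, possibly through their sodium azide. Each extra microlitre brings more of both.

Likewise, a small amino acid peak in plasma mass spectrometry needn't mean little amino acid. Removing most of the sodium can enlarge some peaks, probably because sodium suppresses ionisation. In both cases, the reading depends on what arrives with the target.

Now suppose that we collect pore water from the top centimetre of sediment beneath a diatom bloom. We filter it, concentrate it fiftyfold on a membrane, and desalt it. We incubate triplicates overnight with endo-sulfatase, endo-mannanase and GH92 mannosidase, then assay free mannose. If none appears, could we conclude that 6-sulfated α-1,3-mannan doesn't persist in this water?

Our counterpart to the buffer and the sodium is everything else the membrane retains. Desalting won't remove those polymers. On diatom culture exudate, these enzymes can fail outright until the mannan is purified, possibly because other sulfated glycans bind them. For pore water that remains a suspicion, but we could be mistaking disabled enzymes for vanished mannan.

So call that result inconclusive. Fractionate by anion exchange, collecting salt steps through 2.5 M NaCl, and desalt the fractions that acid hydrolysis shows to be mannose-rich. Fix the readout as well: these enzymes yield mainly mannose-6-sulfate, so add an exo-acting sulfatase before measuring mannose. Finally, put equal mannan spikes into the purified sample and buffer. Only if the signal gains match should you report a negative as "not detected".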